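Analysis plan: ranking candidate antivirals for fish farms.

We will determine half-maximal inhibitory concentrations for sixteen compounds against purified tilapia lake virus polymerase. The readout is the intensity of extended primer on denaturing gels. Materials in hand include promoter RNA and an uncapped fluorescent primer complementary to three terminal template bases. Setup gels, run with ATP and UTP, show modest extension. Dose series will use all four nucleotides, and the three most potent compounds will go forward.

Potency estimates require a dependable uninhibited signal in the final mix, which the setup gels do not establish. This polymerase places template base 2 at the incoming nucleotide site and sequesters base 3. Our primer overshoots, so CTP, the partner of base 2, may eliminate extension without any drug, probably by competition. Support for this is limited, and we will check it first.

**Primer selection.** Compare the current primer with a version lacking its last base. Give each ATP and UTP, those two plus CTP, and the complete mix. If the current product disappears, adopt the two-match version once it shows full extension.

**Controls.** Verify activity using a dinucleotide matching the first two template bases. Run an unprimed reaction, recognising that an empty lane does not exclude CTP binding.

**Band assignment.** Confirm that stalls fall at primer length plus last position copied, minus overlap.

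**Ranking.** Only then collect dose series. Divide background-subtracted intensities by the vehicle value, fit four-parameter logistic curves and rank their midpoints.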